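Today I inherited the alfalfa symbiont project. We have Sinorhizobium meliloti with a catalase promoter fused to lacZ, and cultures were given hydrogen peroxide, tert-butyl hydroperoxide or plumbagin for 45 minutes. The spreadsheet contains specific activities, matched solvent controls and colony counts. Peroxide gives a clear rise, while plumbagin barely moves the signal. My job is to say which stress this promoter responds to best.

Plumbagin might be a weak inducer, or it might be damaging the enzyme I'm measuring. Colony counts and solvent controls can't separate those possibilities. I'll therefore rank all three by quantitative RT-PCR of lacZ and the catalase transcript against a stable reference. Before believing any activity ratio, I'll expose ready-made LacZ extract to that dose for 45 minutes without reducing agent, and treat cells with a constitutive fusion likewise. If the extract loses activity against solvent, or the cells lose activity relative to lacZ mRNA, that ratio is unreliable.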